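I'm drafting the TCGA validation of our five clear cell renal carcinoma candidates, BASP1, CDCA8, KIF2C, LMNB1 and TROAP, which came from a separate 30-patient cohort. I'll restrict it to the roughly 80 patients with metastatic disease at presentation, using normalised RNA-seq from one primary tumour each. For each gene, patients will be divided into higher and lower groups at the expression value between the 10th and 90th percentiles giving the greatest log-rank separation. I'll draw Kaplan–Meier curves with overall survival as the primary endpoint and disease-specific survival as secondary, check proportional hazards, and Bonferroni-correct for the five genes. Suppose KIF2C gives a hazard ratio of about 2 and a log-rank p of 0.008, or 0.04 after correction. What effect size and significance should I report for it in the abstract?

The part that bothers me is choosing the cut-off by its log-rank result. With 80 patients, you'd try about 65 splits per gene and keep the best. Those tests are correlated, but even a gene unrelated to survival would reach p below 0.05 roughly 40% of the time. Bonferroni for five genes doesn't cover that search.

Is 0.008 small enough to survive it? The usual approximation for searching between the 10th and 90th percentiles turns it into roughly 0.13, or about 0.7 after correcting for five genes. The hazard ratio is probably inflated too, because you selected the most favourable split. Disease-specific survival shares most of the same deaths, so it offers little independent support.

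KIF2C may still be prognostic, but I wouldn't report a hazard ratio of 2 with p = 0.04 as validation. Prespecify a Cox model on continuous log expression, and put its hazard ratio per standard deviation, 95% confidence interval and five-gene-corrected p in the abstract. Use a median split for the illustrative curves.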